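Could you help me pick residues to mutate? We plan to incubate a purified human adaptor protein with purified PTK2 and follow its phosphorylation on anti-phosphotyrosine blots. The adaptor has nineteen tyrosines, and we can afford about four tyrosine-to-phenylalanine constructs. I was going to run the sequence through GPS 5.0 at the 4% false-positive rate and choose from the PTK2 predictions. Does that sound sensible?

Yes, use 4%. That setting causes trouble when the aim is to tell human tyrosine kinases apart, because their GPS 5.0 substrate sets overlap more at 4% than at 15%. You have already chosen PTK2, and it is the only kinase in your tube. Other kinases may be predicted for the same residues, but that doesn't affect your question, and fewer false positives means fewer wasted constructs. Rank the tyrosines that pass by their PTK2 scores and order mutants for up to four of the best.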